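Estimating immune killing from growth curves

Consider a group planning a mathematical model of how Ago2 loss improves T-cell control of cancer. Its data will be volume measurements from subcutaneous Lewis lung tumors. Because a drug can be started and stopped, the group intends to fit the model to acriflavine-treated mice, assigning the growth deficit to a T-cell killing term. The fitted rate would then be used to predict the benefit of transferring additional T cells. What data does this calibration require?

A fitted killing term absorbs any growth deficit assigned to it, whatever the real cause. In Lewis lung carcinoma, acriflavine at 12.5 mg/kg reduces growth by about half even in animals without T or B cells, and it decreases leukocyte infiltration. Ago2 deletion produces a similar curve with increased infiltration and a requirement for adaptive immunity. An excellent fit can therefore yield a meaningless prediction about T-cell transfer.

Because outcomes differ across laboratories, calibration begins with two local measurements. The first is CD45+ cells per milligram in vehicle, drug and knockout tumors, sampled concurrently around treatment day five and around day 17 after implantation.

The second is fractional growth inhibition, calculated as 1 − (experimental volume ÷ control volume). Compute it for drug against vehicle and knockout against wild type, separately in immunocompetent and Rag2-deficient hosts. Inhibition that persists in Rag2-deficient hosts cannot be credited to T cells.

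Include the drug curves only when infiltration direction and immune dependence both agree with deletion. In every other case, calibrate the immune model on the knockout.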